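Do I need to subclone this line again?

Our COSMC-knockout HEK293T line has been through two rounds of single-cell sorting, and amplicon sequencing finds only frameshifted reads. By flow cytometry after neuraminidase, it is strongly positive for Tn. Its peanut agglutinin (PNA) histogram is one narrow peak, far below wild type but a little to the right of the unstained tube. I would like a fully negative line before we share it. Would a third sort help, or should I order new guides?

Human cells with no functional COSMC can still bind a little PNA, and that binding probably reflects real Core 1. The presumed pseudogene COSMC2 appears to be an inefficient substitute chaperone for the synthase C1GALT1. Neither another sort nor new COSMC guides would remove that activity.

Your histogram already argues against contamination. Unedited cells would form a small population as bright as wild type, whereas a uniformly dim peak fits compensation or cross-reactivity.

To separate those, run a C1GALT1 knockout of your parental line alongside, with neuraminidase treatment throughout. Include no-lectin and sugar-competition tubes, remembering that competition only shows carbohydrate dependence. With the synthase knockout as background, calculate (COSMC knockout − background) / (wild type − background). This gives relative lectin binding, not the fraction of glycans extended.

If an excess remains, knock out COSMC2 using guides and primers that distinguish it from COSMC. Loss of the excess implicates the backup, for which the evidence so far is lectin staining. For a negative line to share, use a verified double knockout or the C1GALT1 knockout.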